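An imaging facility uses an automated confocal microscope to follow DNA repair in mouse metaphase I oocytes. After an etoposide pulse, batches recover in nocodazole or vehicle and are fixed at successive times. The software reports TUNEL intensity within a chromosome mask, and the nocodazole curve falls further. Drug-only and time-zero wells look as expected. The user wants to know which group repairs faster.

**How do such curves arise?**

Signal appears only where the labelling enzyme reaches a break. Damaged bivalents recovering without microtubules become disorganised, which probably hides breaks from the enzyme, whatever microscope follows.

**Why do the control wells look fine?**

Disorganisation develops during recovery and needs both damage and spindle loss. Neither control reproduces that combination.

**What should the user do?**

Treat the steeper fall as probable under-detection. Score cruciform bivalents in spreads of damaged oocytes recovered with and without nocodazole, and claim faster repair only if comet assays agree.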